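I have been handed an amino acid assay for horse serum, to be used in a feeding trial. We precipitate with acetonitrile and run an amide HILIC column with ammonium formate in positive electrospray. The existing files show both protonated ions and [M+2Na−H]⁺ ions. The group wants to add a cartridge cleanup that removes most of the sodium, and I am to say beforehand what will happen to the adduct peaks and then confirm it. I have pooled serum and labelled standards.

My first thought is that less sodium means smaller adducts. But area is roughly proportional to recovery × ionization efficiency × adduct fraction, and sodium also suppresses ionization. Even after more than 90% is removed, enough may remain to form adducts while efficiency rebounds.

So elution order matters most. I will locate the sodium band using its formate cluster at m/z 226.95. For polar amino acids eluting after it, I predict larger [M+2Na−H]⁺ areas. I predict smaller ones only for the earliest and least polar, such as phenylalanine, leucine and tryptophan. Valine may not move. The evidence is thin, comes from plasma and does not separate polarity from retention, so I must measure the changes myself.

1. I will precipitate 100 µL of serum with 300 µL of cold acetonitrile.
2. I will pass the supernatant through a conditioned 30 mg mixed-mode strong cation exchanger and keep the flow-through.
3. I will elute with 500 µL of methanol, then 500 µL of 1:1 methanol and water, both containing 0.0125% ammonium hydroxide. Concentrated ammonium buffer would release the sodium.
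4. I will combine all three fractions, dry them and reconstitute in 100 µL of 90% acetonitrile.
5. I will compare absolute areas against matched, precipitated-only extracts, treating protonated ions and adducts separately.
6. I will infuse labelled analytes after the column while injecting each extract type and a solvent blank, then plot 100 × (extract signal / blank signal) − 100 against time for each ion. Negative values show suppression, and comparing the extracts at each retention time shows which effect dominates.
7. Because adduct responses can saturate, I will spike eight levels and require at least five within ±15% of nominal.

I also need an extraction blank, since plasticizers may suppress early peaks. The cartridge can retain some arginine and nearly all choline and thiamine. If our sodium band proves narrow, analytes outside it may do better without cleanup.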